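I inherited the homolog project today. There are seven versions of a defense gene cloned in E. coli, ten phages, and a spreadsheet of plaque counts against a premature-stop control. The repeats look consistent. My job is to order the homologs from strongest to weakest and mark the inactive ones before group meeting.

I can't rank these yet. Plaques can form despite reduced phage yield, so consistent counts may consistently understate defense. I need liquid replication measurements for all seventy pairs, especially the negatives.

I'll infect matched, equally growing cultures at 0.001 to 0.01 phage per cell, sample once the control has amplified a hundredfold but is still climbing, and titer cell-free samples on a defense-free host. With equal inputs, protection is log10(control titer / homolog titer). I'll average three biological replicates and rank within each phage. Liquid's advantage is only narrowly documented, so I'll compare both assays.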